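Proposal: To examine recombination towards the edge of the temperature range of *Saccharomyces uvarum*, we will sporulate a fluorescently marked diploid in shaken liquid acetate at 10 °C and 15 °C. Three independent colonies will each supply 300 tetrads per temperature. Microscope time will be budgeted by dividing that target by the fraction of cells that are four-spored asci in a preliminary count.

Review: The budget rests on the yield from one procedure at an extreme temperature, so I considered whether the procedure itself might make tetrads needlessly scarce. That can happen in this species. At 30 °C, liquid cultures can yield very few asci while plates yield plenty, which would inflate the screening effort or make the experiment look impossible.

The penalty for liquid belongs to the hot end of the range, however, and this proposal concerns the cold end. The two methods perform similarly at 15 °C, and liquid does better at 10 °C, so agar offers no expected saving. The calculation is also sound: if tetrads make up a tenth of cells, each sample requires screening about 3,000. I support the liquid cultures and the budgeting as written.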